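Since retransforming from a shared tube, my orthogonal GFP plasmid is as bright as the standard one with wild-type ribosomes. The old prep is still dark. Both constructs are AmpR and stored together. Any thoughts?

My best bet is that you've picked up the standard GFP plasmid, either because the shared tube is mislabelled or because it contains both. Ampicillin can't distinguish them, and the dark old prep suggests that the orthogonal design is fine.

Send the bright prep, the old prep and some of the shared tube for whole-plasmid sequencing, or Sanger sequence across the promoter and RBS. A clean standard sequence in the new prep means you have the wrong plasmid, while overlapping peaks at the RBS mean a mixture. Check the raw reads, because a consensus can hide a minor species. A digest only helps if the constructs differ by a site or noticeably in size.

While you wait, transform the old prep and the shared tube side by side into the same batch of cells, with the standard plasmid as a positive and a no-DNA plate. Use very little DNA, around 0.1 ng, induce if needed, and look at the colonies under blue light. A mix of bright and dark colonies from the shared tube indicates contamination, and uniformly bright ones suggest a swap.

Less likely, your clone has a mutation or rearrangement that restored a native RBS, which sequencing will reveal. If the sequence is correct and the old prep also turns bright in these cells, check the host, particularly whether it already carries the orthogonal ribosome plasmid. Colonies on the no-DNA plate would point to contaminated cells or failed selection.

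To get going again, retransform from the old prep, restreak a single colony, and confirm that it's dark with wild-type ribosomes and bright with orthogonal ones, since a broken reporter is dark too. Sequence it and make your own glycerol stock and aliquots. Set the shared tube aside, warn whoever else uses it, and recheck any data collected since the retransformation. Moving one construct to a different marker, compatible with your ribosome plasmid, would prevent a repeat.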